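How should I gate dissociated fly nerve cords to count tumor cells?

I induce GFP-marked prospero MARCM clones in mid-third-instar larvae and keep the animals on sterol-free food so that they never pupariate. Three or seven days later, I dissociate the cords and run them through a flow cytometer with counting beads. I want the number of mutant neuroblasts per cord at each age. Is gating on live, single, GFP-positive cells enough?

No. Within about a week, many of these neuroblasts become quiescent-like and lose GFP while keeping Miranda, so your gate could make a persistent tumor appear to regress. Dissociation also destroys the positions that distinguish them from normal neuroblasts.

Stain intact sibling cords for Miranda, GFP and DNA at both ages. Count every cell in contiguous clusters of extra Miranda-positive cells, omitting the solitary neuroblasts seen in age- and diet-matched controls. Use those totals. The loss is poorly quantified, so check what fraction is green at each age before interpreting your cytometry.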